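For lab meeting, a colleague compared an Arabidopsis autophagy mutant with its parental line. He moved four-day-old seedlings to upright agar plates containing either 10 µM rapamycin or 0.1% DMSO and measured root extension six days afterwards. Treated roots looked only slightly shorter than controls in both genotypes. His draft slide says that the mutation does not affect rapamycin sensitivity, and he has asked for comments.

These totals cannot establish equal sensitivity. Rapamycin's effect on plates can end within two days, possibly through precipitation, and later growth then dilutes any difference. The evidence for this is slim, so he should check it directly. He should repeat the assay, marking tips at transfer and every 24 hours, and divide each day's mean treated growth by the same genotype's mean DMSO growth that day. If the ratios rebound towards 1, he should compare both genotypes over one shared window before the rebound, probably the first 48 hours.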